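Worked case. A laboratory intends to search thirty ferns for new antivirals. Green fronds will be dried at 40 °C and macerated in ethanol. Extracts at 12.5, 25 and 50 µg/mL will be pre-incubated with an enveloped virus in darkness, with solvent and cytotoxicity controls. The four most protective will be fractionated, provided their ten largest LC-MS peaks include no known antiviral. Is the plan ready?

Consider how known compounds are to be excluded: by looking at the largest peaks. Abundance is a poor guide to responsibility, because a substance a thousand times more potent than its neighbours needs only a thousandth of their concentration to match them.

Alcoholic extracts of green tissue generally contain such a substance, the chlorophyll breakdown product pheophorbide A. A fern containing 0.1% would deliver 50 ng/mL at the top dose. It could lead the ranking, pass the peak inspection, and displace a fern with more to offer.

That much pigment can explain the entirety of a strong result, even with darkness during incubation. Because the effect is not seen uniformly across laboratories, the plan needs two measurements to check for it. One is the pigment content of every extract, by HPLC at 650 nm against an authentic standard. The other is the pure compound's dose-response curve, from three independent runs with the same virus, cells and lighting.

Together these predict protection at each extract dose. A prediction near 100% leaves no room to detect anything else and calls for further dilution. The four places should go to non-toxic, dose-dependent extracts giving over 80% protection, ranked by how far they exceed the prediction, provided the gap is significant given the uncertainty in both values.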